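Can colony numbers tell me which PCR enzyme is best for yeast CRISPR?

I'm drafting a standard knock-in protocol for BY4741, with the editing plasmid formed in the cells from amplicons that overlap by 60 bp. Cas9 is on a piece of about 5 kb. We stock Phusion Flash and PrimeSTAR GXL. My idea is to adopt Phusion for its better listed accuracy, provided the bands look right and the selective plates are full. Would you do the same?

Calling a full plate a success would count cells that never received a working editor. Selection demands only the marker and yeast origin, and absent parts leave more colonies unedited than PCR mistakes do. Phusion Flash gives a Cas9 piece that assembles poorly, so expect somewhat under half of colonies to be edited. GXL-made plasmid parts raise that share by a factor of about 1.5, whatever the accuracy figures suggest.

Write this check into your protocol. Take a dilution of each purified amplicon and run a second PCR with primers of some 20 nucleotides placed at its outer edges. Don't reuse the long primers, which work even on a piece lacking overlaps. Run a known complete plasmid and a template-free tube too, and sort out the PCR if the former fails or the latter amplifies.

When both amplicon and plasmid give bands, carry on. When only the plasmid does, remake the plasmid parts with GXL and check again. If you have no way to run this, specify GXL for all plasmid parts. Keep Phusion for donors, and score the protocol by edited colonies over total colonies.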